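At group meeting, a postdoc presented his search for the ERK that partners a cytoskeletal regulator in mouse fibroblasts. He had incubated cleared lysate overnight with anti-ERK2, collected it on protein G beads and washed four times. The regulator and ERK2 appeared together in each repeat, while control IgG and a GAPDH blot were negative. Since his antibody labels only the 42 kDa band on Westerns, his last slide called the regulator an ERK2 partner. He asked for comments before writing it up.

The main thing missing is a pulldown from cells that have no ERK2. His negatives argue against sticky beads and lysate carryover, but they would look the same if the antibody also bound ERK1 and brought its partners along. The single band does not answer this, since proteins present different surfaces when folded in solution and when denatured on a membrane.

I would have him start by aligning the immunogen region with ERK1 and other close kinases, and buying a selective detection antibody for each plausible match. He should then blot input, IgG and IP samples for the regulator, ERK2 and ERK1, using duplicate membranes if the bands separate poorly. Faint or absent ERK1 in the input is no reason to skip it, because the beads can enrich it considerably.

Next, he should process ERK2-knockout and parental fibroblasts side by side, with equal protein, antibody and washes. In parental cells alone, ERK1 might arrive either on the antibody or within a complex containing ERK2. The knockout removes the second route, whereas siRNA only reduces it. He should also compare ERK1 between the inputs, since any increase after knockout would make cross-capture look greater than it normally is.

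Suppose ERK1 and the regulator are both in the knockout lysate, yet neither precipitates. His recovery of the regulator then depends on ERK2, and he can write that. Suppose instead that both still precipitate above IgG. The antibody then captures ERK1, and the slide should say that the paralog is unresolved. ERK2 would remain a candidate. Separate pulldowns of tagged ERK1 and ERK2 at matched levels could decide the matter, as could another antibody that passes the knockout IP. A reverse pulldown of the regulator, probed for each kinase, would add support.

This failure is only sparsely documented, and his antibody may well pass. The check is qualitative, so it cannot divide the original signal between the kinases or demonstrate direct contact.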